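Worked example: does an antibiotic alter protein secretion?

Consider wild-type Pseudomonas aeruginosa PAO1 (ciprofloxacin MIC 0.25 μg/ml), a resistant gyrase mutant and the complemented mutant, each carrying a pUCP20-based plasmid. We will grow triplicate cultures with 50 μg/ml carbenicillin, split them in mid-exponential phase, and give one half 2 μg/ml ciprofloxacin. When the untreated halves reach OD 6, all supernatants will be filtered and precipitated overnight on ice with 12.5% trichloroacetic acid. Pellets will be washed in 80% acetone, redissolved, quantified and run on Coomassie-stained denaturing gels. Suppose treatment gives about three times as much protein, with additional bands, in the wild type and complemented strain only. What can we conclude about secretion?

I'll start with what the precipitate contains: protein that passed through the filter, however it left the cells. Filtering removes intact bacteria, but lets through the contents of any that have burst.

The dose is eight times the wild-type MIC, and it acts for the hours that untreated cultures need to reach OD 6. Ciprofloxacin causes DNA breaks and activates RecA, which in PAO1 induces the pyocin gene cluster, including its holin and endolysin. I therefore expect substantial lysis, releasing cytoplasmic proteins and membrane vesicles.

Would that be enough? If extracellular protein normally amounts to roughly a few percent of cellular protein, lysis of around a tenth of the cells could triple it at equal biomass. The treated cultures will have less biomass, so a larger fraction must lyse, but that is quite plausible at this dose. Lysis would also supply the additional bands.

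Do the genetic controls help? The resistant mutant escapes the damage, and complementation restores sensitivity, so lysis predicts exactly the same strain pattern. They tie the effect to the drug's action on gyrase without showing how the protein got out. Normalising to OD wouldn't separate the routes either.

I can conclude that ciprofloxacin increases extracellular protein in susceptible strains, most likely through lysis, but I cannot conclude that secretion has changed. I'd blot supernatants and cell pellets for a cytoplasmic marker such as RpoA and follow viable counts. I'd then measure specific secreted proteins per unit biomass, using a lower dose or shorter exposure at which marker release stays at the untreated level.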